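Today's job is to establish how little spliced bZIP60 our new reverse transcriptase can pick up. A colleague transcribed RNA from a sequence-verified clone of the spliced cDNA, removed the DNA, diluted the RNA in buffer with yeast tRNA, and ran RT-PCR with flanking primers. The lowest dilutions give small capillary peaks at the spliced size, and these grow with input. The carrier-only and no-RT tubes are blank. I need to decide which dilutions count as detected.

Faint peaks here would worry me with plant cDNA, where PCR across the unspliced double hairpin can mimic the spliced product and I would subtract a genomic DNA background. These tubes, though, contain only transcript from the spliced clone, plus carrier. There is no unspliced bZIP60 to generate that artifact, so I can take the peaks as real and use the ordinary blanks. I will fit area against input over the linear range and report the lowest dilution detected reliably across replicates as the limit for pure RNA.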